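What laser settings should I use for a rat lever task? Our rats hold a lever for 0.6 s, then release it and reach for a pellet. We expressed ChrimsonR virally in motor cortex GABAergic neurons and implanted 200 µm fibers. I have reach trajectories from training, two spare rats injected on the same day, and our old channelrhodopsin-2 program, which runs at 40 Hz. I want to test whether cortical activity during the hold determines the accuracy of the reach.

Use your spare rats to find the lowest pulse rate that silences the cortex. Inhibition driven this way can long outlast channel closure and GABA-A decay, and 40 Hz may be about four times what you need. If cortex is still quiet when the paw moves, you will mistake an execution deficit for a role in the hold.

Start with 635 nm light at 10 Hz, using 2 ms pulses and 2 mW at the patch cable tip. Those values have only slim support, all from mice, so your recordings must decide.

Record while the rats are awake, at the expression time planned for behavior, using an optrode whose fiber ends 200–300 µm above the electrode tip. Collect about 4 s of baseline, a 0.6 s train and several seconds of recovery. Run roughly 20 repeats each at 5, 10, 20 and 40 Hz.

For each suppressed unit, suppression is 1 − (firing rate in the train / baseline firing rate). Look also at spikes between pulses, rebound and how long baseline firing takes to return.

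Pick the slowest train with nearly complete suppression, and insist that recovery be short compared with the reach. Go slower if inhibition hangs on, and faster if spikes break through between pulses. If no rate works, change power and pulse width. Ramping the light down addresses rebound, but don't count on it to shorten the inhibition.

Repeat this for any other region. The superior colliculus is better started at 20 Hz, and subcortical GABAergic cells may inhibit distant targets too. If two sites share a laser, use the lower rate, report the other site as partly silenced, and compare only with single-site trials at those settings.

Finally, mix in trials with light during the intertrial interval. Performance should be unchanged, although that cannot prove that light during the hold spares the reach.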